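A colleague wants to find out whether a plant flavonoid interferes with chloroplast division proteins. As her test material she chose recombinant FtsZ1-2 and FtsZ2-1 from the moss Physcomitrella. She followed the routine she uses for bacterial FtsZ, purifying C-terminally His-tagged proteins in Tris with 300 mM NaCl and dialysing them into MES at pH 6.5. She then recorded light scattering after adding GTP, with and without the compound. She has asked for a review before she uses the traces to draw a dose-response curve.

These traces should not be used yet, because the buffer is unsuitable. Both moss proteins aggregate at acidic and neutral pH, high salt precipitates them, and sodium inhibits their activity. Since aggregates scatter light, an apparent effect of the flavonoid might have nothing to do with filaments. The essential correction is to move to sodium-free glycine near pH 10, beginning with a fresh preparation.

1. She should reclone with a cleavable N-terminal His₆-SUMO tag, omitting the first 86 residues of FtsZ1-2 and the first 42 of FtsZ2-1, and express by autoinduction at 22–25 °C.
2. Lysis and purification belong in 25–50 mM glycine-KOH pH 9.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol, with 0.5 mM GDP present during tag removal.
3. To choose each isoform's dialysis buffer, she should try aliquots at pH 9.5 with 150 mM KCl and at pH 10.5 with 50 mM KCl, spin them, and keep whichever condition leaves more protein dissolved.
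4. The assay should run at 25 °C in **37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**. She should add 5 mM GTP to 7.5 µM protein and record at 350 nm, allowing for a lag.
5. After 5–10 minutes, she should adsorb samples with and without GTP onto grids for 30 seconds, leaving the glycerol in, then wash three times with water and stain with 2% uranyl acetate. Filaments should be visible only with GTP.

The flavonoid needs its own protein-free and solvent controls, since many flavonoids absorb near 350 nm and degrade in alkali. The recipe rests on limited, qualitative solubility evidence, so a small pilot is sensible. Any inhibition should be reported as an effect at pH 10, which may not carry over to chloroplasts.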